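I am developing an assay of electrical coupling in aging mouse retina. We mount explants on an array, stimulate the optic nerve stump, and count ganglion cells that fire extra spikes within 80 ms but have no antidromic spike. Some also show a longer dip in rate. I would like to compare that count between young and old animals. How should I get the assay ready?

First establish whether your count measures coupling at all. A cell without an antidromic spike may still become more excitable when the nerve is stimulated, so your score could greatly overstate coupling. An ineffective bath shock would not resolve this.

1. Choose cells firing above 1 Hz and deliver 100–200 shocks in darkness, spaced by 1–1.5 seconds.
2. Test the early rise and later dip separately against the 320 ms preceding each shock.
3. Most importantly, repeat on the same cells in 100 µM meclofenamic acid, including the cells your assay would count. Disappearance of the dip is your internal sign that the gap-junction blocker acted.
4. In separate runs, apply 100 µM picrotoxin with 1 µM strychnine. A dip sensitive to both treatments suggests feedback through coupled inhibitory amacrine cells.

If the rise outlasts the dip under gap-junction blockade, abandon it as a coupling score. An age difference could then reflect intrinsic excitability, although residual coupling, chemical excitation and efferents remain possible. This advice rests on a little salamander evidence, so validate it in both age groups.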